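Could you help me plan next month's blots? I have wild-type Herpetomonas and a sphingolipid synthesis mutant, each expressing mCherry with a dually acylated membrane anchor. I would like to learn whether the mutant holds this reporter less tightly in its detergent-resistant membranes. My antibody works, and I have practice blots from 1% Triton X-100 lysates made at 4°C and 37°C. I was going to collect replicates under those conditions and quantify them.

Detergent solubility levels off in both cold and warm conditions, so differences in grip show mainly between them. Your present design could make unequal strains look identical.

First, scan wild type from roughly 12 to 28°C to find where mCherry begins entering the supernatant. It may be near 20°C, but precedent is sparse. Next, add that temperature to your design, using a thermostatted block and exactly 10 minutes for every tube. Finally, gather at least three biological replicates and assess pellet/soluble ratios there by Welch's t-test. A looser hold predicts more soluble reporter in the mutant.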